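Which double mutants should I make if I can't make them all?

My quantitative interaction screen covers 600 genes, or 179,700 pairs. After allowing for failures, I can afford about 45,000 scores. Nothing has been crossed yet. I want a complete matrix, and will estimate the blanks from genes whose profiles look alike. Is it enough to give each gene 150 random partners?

At 25% coverage, I would give every gene the same partners, by crossing one random reference panel against the whole list.

Two profiles can be compared only where both were measured. With N genes and a scattered fraction f, that overlap is about Nf², or 38 of your 150 partners. Equal numbers per gene don't raise this average. Such small overlaps probably cause the imputation to pick the wrong neighbors.

Reserve, say, 1,000 measurements, then find the largest panel size m for which m(N − m) + m(m − 1)/2 fits the remaining 44,000. That gives 78, doubling the overlap. Draw those genes at random and cross them with all others, including each other. Spend the reserve on random pairs of non-panel genes, keep their scores out of similarities and features, and correlate them with your predictions.

Expect modest accuracy, particularly for genes unlike any panel member. The advantage hasn't appeared consistently across labs, so if you can find a comparable dense map, mask it repeatedly to 25% coverage both ways before committing.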